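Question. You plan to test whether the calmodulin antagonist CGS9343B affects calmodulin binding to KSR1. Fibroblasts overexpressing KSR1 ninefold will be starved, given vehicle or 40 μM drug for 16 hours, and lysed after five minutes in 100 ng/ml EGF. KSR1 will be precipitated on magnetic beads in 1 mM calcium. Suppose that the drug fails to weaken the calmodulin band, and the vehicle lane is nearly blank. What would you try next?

Model answer. Both samples are taken after a stimulus, so neither shows the starting state. A stimulus can take a complex apart, and an inhibitor that stops this will leave its sample with more complex than the control.

Here the vehicle lane ought to be nearly blank, because EGF releases calmodulin from KSR1 within a minute in these cells. CGS9343B prevents the release while leaving resting binding unchanged, and the difference survives hours of immunoprecipitation. Blaming the beads or raising the dose would mean overlooking a real drug effect.

I would therefore begin without drug, lysing at 0, 1, 5 and 10 minutes after EGF, with calcium in the lysis and wash buffers. At a time when release is complete, I would compare vehicle and drug, each with and without EGF, in at least three independent experiments. I would divide calmodulin by precipitated KSR1, set resting vehicle to 1, and subtract resting from stimulated values. Vehicle should give about −1, and fully blocked release about 0.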